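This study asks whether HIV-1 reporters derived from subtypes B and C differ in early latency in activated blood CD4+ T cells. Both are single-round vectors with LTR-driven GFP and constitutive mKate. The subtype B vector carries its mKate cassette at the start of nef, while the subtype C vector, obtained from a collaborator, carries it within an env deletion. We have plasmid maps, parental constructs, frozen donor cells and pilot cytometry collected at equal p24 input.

**Construct eligibility.** The subtype C cassette lies between the tat/rev coding exons, where it could deplete Tat and Rev and mimic a subtype difference. We will move it downstream of the second exons to match the B vector, forfeiting Nef and retaining an env deletion. The pilot will not support subtype claims.

**Verification.** Support for this positional effect is limited and varies between groups. We will therefore measure combined and individual tat and rev transcripts, relative to gag, in parallel transfections of each reporter and its parent. Low levels with weak PMA/ionomycin responses will flag a defect, which we will examine by supplying Tat and Rev separately.

**Primary comparison.** Equal p24 does not ensure equal infection, and the latent share shrinks with increasing dose. Each donor's cells will receive a dose series. We will plot double-positive cells divided by all mKate-positive cells against percent mKate-positive, fit Deming regressions to allow for error in both measurements, and compare vectors within their shared range.

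**Timing.** Readings on days three, six and nine will distinguish delayed expression from sustained silence.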